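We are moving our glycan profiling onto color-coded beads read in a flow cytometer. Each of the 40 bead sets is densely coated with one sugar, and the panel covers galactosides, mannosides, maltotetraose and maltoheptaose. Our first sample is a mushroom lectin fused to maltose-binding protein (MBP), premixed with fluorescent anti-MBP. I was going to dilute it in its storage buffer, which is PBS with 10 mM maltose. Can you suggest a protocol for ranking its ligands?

The most useful change is to replace that maltose with maltotriose. Your maltotetraose and maltoheptaose beads are ligands for the tag, and they could rank highly whatever the lectin does.

A competitor weakens binding at one site by the factor 1 + [competitor]/Kd. At 10 mM, maltose, with a Kd near 1 µM, gives about 10,000. That sounds sufficient, but longer maltodextrins hold MBP more tightly than maltose, and antibody-linked fusions can probably grip a crowded bead at several points. Maltotriose, with a Kd near 0.16 µM, raises the factor to about 60,000.

1. Make the assay buffer from PBS at pH 7.4, 0.1% BSA and **10 mM maltotriose**, supplying any metal ions the lectin requires.
2. Let the fusion and antibody stand in this buffer for 15 minutes before incubating them with the beads. Any separate staining step also needs maltotriose.
3. Wash the beads twice with 0.01% Tween-20 in PBS and once with detergent-free PBS, keeping **1 mM maltotriose in all three washes**. Resuspend them in the last wash buffer for reading.
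4. Process equimolar MBP alone in the same way, both with and without competitor. Its maltodextrin signals should fall to background with maltotriose. Watch maltoheptaose particularly, and verify that the antibody still detects MBP with sugar bound.
5. Should any tag signal remain, lower the protein concentration or add more maltotriose to the washes.
6. Rank only those sugars that score in every replicate and are blank with blocked MBP.

This approach rests on limited experience with slides, and the wash concentration is its least certain part. Your MBP controls will show whether it carries over to beads.

Leave α-glucan recognition marked as unresolved, since the competitor may suppress that too. Settling it requires another tag or removal of MBP, and incomplete cleavage can cost considerable protein.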